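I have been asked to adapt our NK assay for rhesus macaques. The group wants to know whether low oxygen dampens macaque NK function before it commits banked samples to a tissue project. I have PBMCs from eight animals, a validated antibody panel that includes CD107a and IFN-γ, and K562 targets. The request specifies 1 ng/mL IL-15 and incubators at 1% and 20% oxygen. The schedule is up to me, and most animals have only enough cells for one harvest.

With one harvest, the day I choose could decide the sign of my answer. A week sounds like the stronger treatment, but it also gives the control a week to change. In human PBMCs, CD107a and IFN-γ are suppressed on day 3, yet by day 7 CD107a is about equal and IFN-γ favours hypoxia. The likely reason for that reversal is that normoxic NK cells divide and lose cytokine output while hypoxic ones stay mostly undivided. The CD107a change is less well explained.

My provisional choice is therefore day 3. I will leave the PBMCs unsorted, since enriching human NK cells largely removes the flow difference against K562.

I cannot assume that macaques keep the same schedule. Even the human evidence is slim, and it involves pressurized hypoxic culture, which can itself increase degranulation. I will take the three animals with the most vials and try days 3 and 7 in our own incubators. Their cells will get a division dye before seeding, which costs no extra cultures.

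At each harvest, I need wells with and without targets, held for five hours at their original oxygen level. From the percentages of positive NK cells, I will calculate this for each animal:

Ratio = (with targets − without targets at 1%) / (with targets − without targets at 20%).

I will plot the numerator and denominator separately as well. If the ratio climbs because the denominator sinks, nothing has recovered. If IFN-γ comes out higher at 1%, I will compare cells within the same dye peak, where a smaller gap would point to proliferation. Then I can fix the day for the remaining animals.

I also need a target death assay before I say anything about cytotoxicity, because human cells still kill poorly on day 7 while degranulating normally. Where cells run short, I will add granzyme B to the panel and treat it as supporting evidence only.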